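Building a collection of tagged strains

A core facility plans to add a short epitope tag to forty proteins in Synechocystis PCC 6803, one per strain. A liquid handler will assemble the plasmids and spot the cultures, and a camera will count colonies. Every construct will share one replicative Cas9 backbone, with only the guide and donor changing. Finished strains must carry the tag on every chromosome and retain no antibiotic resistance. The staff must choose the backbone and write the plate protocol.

Choose the backbone for its induced output as well as its leak. Uninduced Cas9 kills transformants, which makes a weak promoter attractive, but induced Cas9 must deal with roughly twenty chromosome copies per cell. PconII designs reportedly edit poorly, and riboswitch C is weak yet leaky. Pair a strong promoter with a tight switch.

1. Assemble, in order, Ptrc, its 5′ untranslated region, the constant region preceding the switch, riboswitch B and untagged Cas9. Copy both promoter and leader, since their contributions have not been separated. No LacI or IPTG is needed.
2. Add each guide and a donor with arms of about 350 bp.
3. Include PnrsB driving LVA-tagged MazF, because RSF1010 plasmids persist without selection. The tag limits premature toxicity, and the chromosome supplies the nickel regulators.
4. Select transformants without inducer, alongside a control lacking Cas9 expression.
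5. Suspend three fresh colonies separately to an OD730 of 0.2. Spot fivefold dilutions with and without 0.25 mM theophylline. A higher dose costs survivors without helping editing.
6. After 10–14 days, screen green, unbleached colonies for loss of the wild-type allele. Restreak mixed ones on inducer.
7. Plate on nickel and check for plasmid loss, expecting it in a quarter to three quarters of colonies.

Look for plentiful transformants, heavy killing on induction and edited survivors. Camera counts alone cannot rank designs, so calculate yield as the fraction surviving induction multiplied by the fraction of survivors edited.

Scarce transformants suggest leak, while little killing suggests weak cutting or escape mutations. Change the guide first. Where the tag site fixes its position, try LVA-tagged Cas9 for an overly strong guide. For a weak one, try riboswitch E* with Ptrc carrying the weaker −10 box of BBa_J23104.

The evidence covers few loci, so pilot several targets before assembling all forty.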